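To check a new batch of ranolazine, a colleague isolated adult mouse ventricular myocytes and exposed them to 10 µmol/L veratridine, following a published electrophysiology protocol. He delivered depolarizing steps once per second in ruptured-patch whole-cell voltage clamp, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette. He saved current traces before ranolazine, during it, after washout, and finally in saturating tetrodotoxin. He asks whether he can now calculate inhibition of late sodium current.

A hasty verdict that he used too much veratridine would discard suitable recordings. That concern belongs to intact, paced myocytes. There, a few modified channels can lengthen depolarization and build up sodium over successive beats, which favors calcium loading. Tens of nanomoles per liter can then provoke extra transients, and micromolar doses risk irreversible overload.

His cells were voltage-clamped and dialyzed. The amplifier set the length of each depolarization, while the pipette controlled sodium and buffered calcium. His readout also requires enough modified channels to carry a measurable current. A micromolar dose taken from comparable recordings is therefore appropriate.

He should proceed with the usual analysis. For each cell, he should subtract the tetrodotoxin trace and average the remaining current over the same late portion of each step. Fractional inhibition is 1 − (late current with veratridine plus ranolazine)/(late current with veratridine alone). He should confirm that leak and series resistance stayed stable and that the current recovered on washout, and then report the result.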